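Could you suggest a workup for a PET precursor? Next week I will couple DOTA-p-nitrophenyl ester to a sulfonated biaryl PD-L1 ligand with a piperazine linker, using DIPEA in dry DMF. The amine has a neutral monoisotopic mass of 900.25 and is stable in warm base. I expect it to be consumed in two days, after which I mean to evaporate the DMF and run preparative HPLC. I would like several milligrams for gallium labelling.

Hold off on evaporating until you have searched the crude LC-MS for four neutral masses. Your conjugate is 1286.43. Species at 1407.45, 1528.47 and 1649.49 are that conjugate with one, two or three additional p-nitrophenyl groups, and your present plan would send them to waste. If all three are missing, carry on as you intended.

If any are present, stir the reaction as it stands, with no acid added, at 70 °C for 3 hours. For your ligand class this clears the adducts, probably by turning them back into the desired conjugate. Take another LC-MS sample and confirm that 1286.43 has grown while the heavier species have faded. Should some linger, test longer heating or a little water on a small portion.

Then cool, strip the DMF and run C18 HPLC with water/acetonitrile containing 0.1% TFA, tracking p-nitrophenol at 317 nm. Expect to isolate about one-third to three-quarters of the theoretical amount. An advantage over purifying straight away has not been demonstrated, but the procedure works and your ligand tolerates it, so make heating your default.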